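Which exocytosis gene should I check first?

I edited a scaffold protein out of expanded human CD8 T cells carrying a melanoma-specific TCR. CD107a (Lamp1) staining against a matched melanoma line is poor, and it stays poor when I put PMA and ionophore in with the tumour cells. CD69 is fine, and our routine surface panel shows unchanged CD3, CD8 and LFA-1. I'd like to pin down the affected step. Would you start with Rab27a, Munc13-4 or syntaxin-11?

I'd start by finding out whether your cells stick to the melanoma line. PMA and ionophore skip the receptor, yet the large rise in CD107a that targets provide still needs working integrins. Normal LFA-1 staining only shows that the protein is there. Talin loss, for example, leaves both it and CD69 intact while crippling secretion.

Read CD107a at 90 minutes in resting cells and with drugs, tumour, or both. Take the "both" value minus the "drugs" value. A preserved drug response with a shrunken difference points towards contact. Follow up by labelling the two populations different colours, mixing them equally, and dividing double-positive events by total T cells after incubation and fixation.

Include LFA-1 blockade at 10 µg/mL with an isotype control, and stain your line for ICAM-1. If it lacks ICAM-1, the antibody may do nothing even though other integrins matter.

The evidence is largely from mice and isn't consistent across labs, so check how much your unedited human cells release with drugs alone. If contact holds up, move on to your three genes.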